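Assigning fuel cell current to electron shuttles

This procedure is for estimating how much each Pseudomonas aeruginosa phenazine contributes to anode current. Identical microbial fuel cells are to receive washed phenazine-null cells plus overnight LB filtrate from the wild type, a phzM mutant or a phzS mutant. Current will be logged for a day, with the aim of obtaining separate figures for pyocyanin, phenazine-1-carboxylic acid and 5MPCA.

Shuttle current comes from the molecules actually present, and a pathway block does not guarantee their presence. Overnight LB supernatants of phzS mutants hold little or no 5MPCA in at least one P. aeruginosa background, so low current need not indicate a poor shuttle.

1. Prepare the default source, E. coli constitutively expressing phzA-G, phzM and phzS frameshifted at T998, because it yields 5MPCA. Grow it overnight in LB at 30 °C and filter it.
2. Use plasmid selection only if the anode strain is resistant, because the antibiotic carries over.
3. Grow your mutant and its parent alongside, and filter early and overnight samples, since laboratories do not all get the same result.
4. Examine every filtrate by LC-MS at m/z 239.0815, because redness alone cannot identify 5MPCA.
5. Pair producer filtrate with empty-vector filtrate, and phzS filtrate with phzM filtrate, to control for other secreted products. Report current per preparation, as these are crude mixtures.
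6. Load the fuel cells with confirmed producer filtrate, unless your mutant proves to supply substantial 5MPCA.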